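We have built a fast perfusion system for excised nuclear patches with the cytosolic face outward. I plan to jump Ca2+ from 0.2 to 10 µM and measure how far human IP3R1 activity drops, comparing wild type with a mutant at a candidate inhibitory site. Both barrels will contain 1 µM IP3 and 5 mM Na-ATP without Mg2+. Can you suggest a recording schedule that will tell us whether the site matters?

A quick run could show equal shutdown and lead you to dismiss a site that matters. Your free ATP is saturating, which can make an inhibition-defective mutant behave normally. Faster switching does not remove that problem, and neither does more IP3.

1. Make your main solutions with 100 µM Na-ATP, near its EC50 of about 150 µM. Retain 1 µM IP3 and omit Mg2+.
2. Choose chelators suited to each Ca2+ range and verify free Ca2+ in every barrel, since dilute ATP buffers poorly.
3. Map wild-type activity from 0.05 to 300 µM Ca2+. At this ATP level, 10 µM may still be on the peak, so your planned jump could miss inhibition altogether.
4. Jump from the peak to 30, 100 and 300 µM, and compare settled open probabilities. More residual mutant activity, with normal activation, indicates weaker inhibition.
5. Repeat at 5 mM ATP, on the same patch when possible, and confirm any difference at 10 µM IP3.

Only one site is known to behave this way, so your paired ATP conditions will show whether yours does.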